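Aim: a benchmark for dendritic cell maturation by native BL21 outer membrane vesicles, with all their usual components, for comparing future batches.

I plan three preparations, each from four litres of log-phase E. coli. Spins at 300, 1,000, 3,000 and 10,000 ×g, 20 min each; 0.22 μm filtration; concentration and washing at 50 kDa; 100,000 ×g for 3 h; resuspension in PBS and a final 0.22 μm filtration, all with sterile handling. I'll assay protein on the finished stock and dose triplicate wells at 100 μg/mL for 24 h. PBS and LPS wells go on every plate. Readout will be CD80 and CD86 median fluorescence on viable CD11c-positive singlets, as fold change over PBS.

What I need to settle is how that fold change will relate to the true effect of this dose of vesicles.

The fold change would misrepresent the vesicles if something else in the stock activated the cells. Live E. coli could do so, since even a few might multiply during 24 hours without antibiotics. However, they would have to escape the clearing spins and two 0.22 µm filtrations, the last performed on the finished material with sterile handling. That would require filter failure or fresh contamination and is unlikely. Losses on the filters do not distort the dose, because protein is measured afterwards.

LPS will probably drive much of the response, but it is an integral component of native vesicles and belongs in the effect being measured. Washing at 50 kDa and pelleting remove most soluble material. Some non-vesicular aggregates may remain, but they should add little beside such a large vesicle dose.

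That dose is probably on the plateau of the maturation response and may kill some cells. Viability gating removes dead-cell staining artefacts, and saturation does not make the measurement wrong at this concentration. It does mean that a batch several times weaker could give the same value.

The fold change should therefore be a fair measure of the true CD80 and CD86 response of viable dendritic cells to 100 µg/mL of these vesicles, with no substantial inflation from contamination and no LPS subtraction needed. Both markers should rise clearly over PBS. It can serve as the benchmark for this dose, with viability reported alongside; if future batches must also be ranked by potency, a dilution series extending below the plateau should be added.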